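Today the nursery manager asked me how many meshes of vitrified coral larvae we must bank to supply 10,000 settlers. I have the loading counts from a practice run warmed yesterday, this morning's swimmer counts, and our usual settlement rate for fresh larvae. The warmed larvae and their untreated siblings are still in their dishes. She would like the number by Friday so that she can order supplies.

My estimate depends on what those swimmers are. Vitrified larvae can apparently break into normal-looking swimming pieces, so counts might overstate whole-larva recovery two- or threefold and leave us short. The evidence is slim, so I will check ours today.

I will count only well-formed forward swimmers, photograph about 100 at random plus 100 siblings, and compare median volumes using V = (4/3)πb²c, with b and c the long and short half-axes. If ours are much smaller, my mesh estimate is only a minimum. Either way, I need to test settlement after thawing.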